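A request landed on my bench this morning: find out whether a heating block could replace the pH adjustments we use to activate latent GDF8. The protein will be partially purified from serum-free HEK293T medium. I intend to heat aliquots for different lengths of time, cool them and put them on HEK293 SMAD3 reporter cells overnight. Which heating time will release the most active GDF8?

Picking the brightest well assumes that heating switches on nothing except GDF8. With acid, this kind of HEK293T preparation drives these reporters even when it comes from empty-vector cells. Whether heat does likewise is unsettled. If it does, I could end up optimizing the background, and my unheated aliquot would give no warning.

So I need empty-vector medium, purified in the same volumes and fractions. For every heating time, I'll treat this mock and buffer alone, then assay them beside unheated mock at the sample's dilution. I'll read at 18–24 hours.

A response to buffer means exchanging the buffer and repeating. A response confined to heated mock calls for GASP1, which selectively inhibits GDF8 and GDF11. I'd run heated sample and mock with and without 100 nM, making sure it shuts off a comparable dose of pure mature GDF8. That would tell me whether most of the light is specific.

If the controls are flat, or too weak to change the winner, I'll choose the best heating time. If they could change it, I'll recommend activation by the protease TLL2 instead.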